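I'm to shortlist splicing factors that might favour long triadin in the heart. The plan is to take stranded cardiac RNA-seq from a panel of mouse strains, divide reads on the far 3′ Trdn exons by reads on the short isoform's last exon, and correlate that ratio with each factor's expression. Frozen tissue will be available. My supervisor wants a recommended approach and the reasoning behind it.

I should establish which RNA supplies the numerator before ranking anything. I'll look beside Trdn's internal antisense promoter for a sense exon that feeds later exons but receives no upstream splice. If it's there, I'll blot for long triadin, then try RT-qPCR from an exon ahead of the promoter to a later one missing from the short form. That design still needs testing, using tissue with long protein against tissue with the internal RNA and no long protein.

My reason is firm. Mouse heart makes a separate sense RNA from that spot, and it carries the long isoform's 3′ exons. A factor could track my ratio by tracking this RNA, with no role in isoform choice. Some reads may be full-length, but their share is unknown.

Why the RNA arises is less settled. The antisense promoter fires both ways on a plasmid in cultured cells, making it the likely driver, but dependence on the native promoter hasn't been shown. The exons are shared either way, so the shortlist waits for a validated measure.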